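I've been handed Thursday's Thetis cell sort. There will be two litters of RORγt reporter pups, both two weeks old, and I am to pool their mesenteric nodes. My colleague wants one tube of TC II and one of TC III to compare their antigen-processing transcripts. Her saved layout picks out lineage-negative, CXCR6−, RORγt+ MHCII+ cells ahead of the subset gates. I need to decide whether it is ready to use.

The standard layout demands reporter signal, and its weakness is that it drops almost half of TC I in nodes like these, because that subset expresses very little RORγt. If she wanted all TC I, I would collect lineage-negative, MHCII-high, NCAM1+ cells however dim their reporter was.

But her tubes are for TC II and TC III. Both express more RORγt, so selecting on it suits them. I'll keep her layout, set the reporter threshold with a reporter-free pup, sort the two subsets and check their purity as I normally would.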